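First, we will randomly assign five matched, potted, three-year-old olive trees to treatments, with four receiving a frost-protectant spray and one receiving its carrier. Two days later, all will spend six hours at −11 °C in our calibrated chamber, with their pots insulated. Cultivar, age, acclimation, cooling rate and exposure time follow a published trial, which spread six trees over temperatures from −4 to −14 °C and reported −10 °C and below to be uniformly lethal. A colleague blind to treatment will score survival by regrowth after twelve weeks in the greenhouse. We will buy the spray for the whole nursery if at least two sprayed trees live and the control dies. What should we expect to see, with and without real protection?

The buying rule works if an unprotected tree almost always dies at −11 °C, so how firmly is that known? Six trees spread from −4 to −14 °C suggests only about three at −10 °C or colder, some much colder than this test. Even if each had an even chance of living, all three would die one time in eight. Matching the protocol cannot make that evidence stronger, and −11 °C lies near the range where acclimated olives may be badly injured yet resprout.

Could the handling mislead instead? Randomisation, carrier treatment and blind scoring deal with the obvious biases, and twelve warm weeks is reasonable for regrowth. Insulating the pots treats both groups alike, although living roots make basal shoots plausible without any spray.

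Does the single control rescue the inference? Suppose the spray is useless and each tree has a 50 percent chance of survival. At least two of four live with probability eleven sixteenths, and the control dies half the time, so the rule says to buy in 34 percent of trials. At 30 percent survival, the figure is 0.35 times 0.7, or 24 percent. It falls to about 5 percent when survival is one in ten, which those few deaths cannot establish.

What if protection is real? Raising survival from 30 to 80 percent gives at least two sprayed survivors 97 percent of the time, but the control must also die, so the rule passes only 68 percent of the time. A pass would then be less than three times as likely with protection as without.

I would expect three or four sprayed survivors with strong protection, but two survivors beside a dead control is quite plausible with none. I am sure of that ambiguity, though unsure of the true baseline. Before buying for the nursery, expand to about ten sprayed and ten carrier trees, randomised within chamber runs, and base the purchase on the difference in survival between them.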